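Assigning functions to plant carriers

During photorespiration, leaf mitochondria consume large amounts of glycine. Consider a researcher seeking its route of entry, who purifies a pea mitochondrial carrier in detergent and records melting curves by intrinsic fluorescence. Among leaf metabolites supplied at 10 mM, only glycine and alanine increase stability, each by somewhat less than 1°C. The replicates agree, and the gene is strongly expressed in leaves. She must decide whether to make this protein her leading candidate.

The decision depends on how other carriers respond to the same solutions. At this concentration, glycine and alanine can lift a carrier's melting temperature by about 0.5–1°C without being its substrates. A comparison with buffer alone therefore cannot establish recognition, however precise or biologically appealing the result. The hits may resemble each other because they share a general stabilizing action, and the remaining metabolites may fail because the true substrate is missing.

Assemble several family members with established, unrelated functions, such as the dicarboxylate, phosphate and ADP/ATP carriers. Match buffer, detergent and lipid as closely as possible. Melt these and the candidate with 0, 10 and 50 mM of each amino acid, using independent preparations. Subtract each protein's own zero-addition value, then compare shifts at equal concentrations. Dose dependence alone does not distinguish the explanations.

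Similar shifts throughout the panel call for a wider library. A response unique to the pea protein, or well above the others, warrants liposome transport assays. Evidence for the background effect covers few carriers and its mechanism is unknown, so its size must be measured under local conditions.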